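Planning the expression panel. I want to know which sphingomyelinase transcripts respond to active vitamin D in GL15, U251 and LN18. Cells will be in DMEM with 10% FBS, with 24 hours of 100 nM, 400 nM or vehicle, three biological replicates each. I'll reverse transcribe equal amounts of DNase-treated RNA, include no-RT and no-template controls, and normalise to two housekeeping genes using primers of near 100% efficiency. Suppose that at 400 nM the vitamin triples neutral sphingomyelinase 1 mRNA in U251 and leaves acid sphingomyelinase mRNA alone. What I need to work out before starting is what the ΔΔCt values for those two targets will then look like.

Let's define ΔCt as the target Ct minus the mean Ct of our two references, and ΔΔCt as treated minus vehicle. With near-perfect doubling, fold change is 2^(−ΔΔCt), so three times the template crosses threshold log₂3, or 1.58, cycles earlier.

Now suppose we got the wrong answer despite clean no-RT and no-template wells. Those controls detect genomic DNA and contamination, but they cannot see what the treatment did to the cells. Could 400 nM be killing them, so that we measure a stress response? That is well above physiological levels, but serum proteins bind much of it, and the usual effects at submicromolar doses are slowed growth or differentiation over days. Enough death within 24 hours to drive a threefold change is unlikely, and a look at the wells and RNA yields should reveal it. Even then, a real tripling would give the same ΔΔCt, although we would interpret it differently.

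The other blind spot is normalisation, since both references could move together and still agree with each other. To manufacture a tripling, they would have to fall threefold on average, which is improbable for two unrelated housekeeping genes. We would also see their raw Cts rise by about 1.6 cycles despite equal RNA input, and the unchanged acid sphingomyelinase would appear induced too.

So in U251 at 400 nM, we should expect a ΔΔCt of about −1.58 for neutral sphingomyelinase 1 (SMPD2) and about 0 for acid sphingomyelinase (SMPD1), corresponding to fold changes of 3 and 1. For example, an SMPD2 ΔCt of 8.0 in vehicle would fall to about 6.4, while the SMPD1 ΔCt would stay put. Individual replicates might scatter by roughly 0.2 to 0.4 cycles, which leaves that shift readily visible.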